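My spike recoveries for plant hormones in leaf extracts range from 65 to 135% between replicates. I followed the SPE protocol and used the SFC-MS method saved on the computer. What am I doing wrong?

Possibly nothing. My first suspect is uncorrected matrix effects, followed by inconsistent SPE. Inject one extract six times, then compare three samples spiked before SPE with three spiked afterwards.

1. If only the repeat injections agree, suspect matrix effects or uneven natural levels. Use one well-ground leaf pool, add labelled internal standards before extraction, and spike at three to five times the native level. Without labels, dilute fivefold and use matrix-matched calibration.
2. If only the samples spiked before SPE scatter, standardise loading pH, load at about 1 mL/min, keep silica-based cartridges wet, and evaporate gently, since salicylic acid is easily lost.
3. If repeat injections vary by over 10%, fix the instrument first by checking make-up flow, backpressure stability and air in the injector. If only an early analyte or internal standard varies, the spray may be pulsing in CO2-rich mobile phase, so try more initial modifier if separation allows.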